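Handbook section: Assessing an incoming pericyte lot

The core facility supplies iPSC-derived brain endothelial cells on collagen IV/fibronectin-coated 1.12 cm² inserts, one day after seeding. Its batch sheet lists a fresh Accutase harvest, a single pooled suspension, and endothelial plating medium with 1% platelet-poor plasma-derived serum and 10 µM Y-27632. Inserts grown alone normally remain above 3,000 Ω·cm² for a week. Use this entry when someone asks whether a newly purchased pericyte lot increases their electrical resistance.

A hurried verdict that any gain is merely recovery from plating would shortchange the lot. That concern applies when these endothelial cells, fresh or thawed, are seeded without ROCK inhibitor. Their resistance can then fall by about half, and pericytes can restore it. The core's plating medium already contains the inhibitor, and its monocultures are high and stable. Run the usual two-group comparison.

1. Exchange the medium in both compartments for inhibitor-free endothelial medium 24 hours after seeding. The drug has done its job, and the pericytes should not be exposed to it.
2. Assign at least two inserts from the batch to monoculture and two to coculture. Drawing both groups from one suspension gives them the same starting condition.
3. Transfer the coculture inserts into wells holding about one pericyte for every five endothelial cells. Never add pericytes to the endothelial face of the filter, where they can disrupt the sheet.
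4. Feed both groups endothelial medium on the same schedule. Pericyte medium does not maintain this barrier.
5. Measure every insert and a cell-free blank daily for seven days. Subtract the blank and multiply by 1.12 cm² to obtain TEER. A full week captures both the peak and its persistence.
6. Repeat until you have at least three independent differentiations, because filters from one batch are only technical replicates.
7. Record absolute peaks, and divide each time course by its own batch's monoculture peak. This keeps differences between batches from obscuring the effect of the lot.
8. Accept a reproducible increase as evidence that the lot tightens the barrier further. Otherwise, record that no increase was detected, since a modest effect can be missed with few batches. Neither outcome says anything about transcytosis, which resistance does not measure.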